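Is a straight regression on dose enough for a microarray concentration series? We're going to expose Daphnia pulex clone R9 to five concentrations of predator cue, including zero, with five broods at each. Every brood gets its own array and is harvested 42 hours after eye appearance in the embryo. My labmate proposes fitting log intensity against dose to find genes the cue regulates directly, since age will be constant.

Look at two genes before fitting anything. R9 broods of that age, controls included, come in two expression types, and the difference between types outweighs that between cue and control. A few extra broods of one type at your top concentration could manufacture a slope. The types differ in kkv and nvd1, which go up as a molt approaches.

Run a PCA on the 500 most variable genes and shade it by dose, kkv and nvd1. Flat marker levels mean your labmate's model is fine. If the markers sort entirely by dose, the arrays cannot separate regulation from a changed schedule, so try recording molt times in spare broods before any correction.

If the markers trace clusters or a gradient shared across doses, summarize their normalized log intensities as a first principal component. Then try testing dose in `~ component + dose`, restricting it to a cluster with replicated doses when clusters are clear. This adapts a sequencing recipe that hasn't been shown to outperform the simple fit, and it can absorb real effects. Put both the adjusted slopes and the original 25-array slopes in your paper.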